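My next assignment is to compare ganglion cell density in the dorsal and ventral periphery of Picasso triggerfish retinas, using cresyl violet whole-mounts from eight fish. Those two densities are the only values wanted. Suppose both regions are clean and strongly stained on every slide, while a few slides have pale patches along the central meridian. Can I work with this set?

Pale central patches would worry me if I needed the streak, peak or acuity. Vitreous can stick there in this species and very likely impairs staining, and missed cells lower apparent density.

But I need only the two peripheral regions, and both are well stained. No pale patch enters either estimate, so new dissections would add nothing. I will keep all eight fish, sample both regions on the same grid, treat displaced amacrine cells alike and divide counts by frame area. Then I will compare dorsal with ventral density within each fish, as usual.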